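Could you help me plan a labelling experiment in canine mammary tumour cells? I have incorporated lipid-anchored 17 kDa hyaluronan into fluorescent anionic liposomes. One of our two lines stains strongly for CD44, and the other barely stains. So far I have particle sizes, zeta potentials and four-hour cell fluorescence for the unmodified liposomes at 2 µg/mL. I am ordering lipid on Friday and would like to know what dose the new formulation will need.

Order enough for a pilot, and let a direct comparison with unmodified liposomes decide the main purchase. Anchored polymers can move association in either direction, even at similar size and charge. Dense end-grafted poly(L-glutamate) can cut it roughly tenfold, whereas anchored hyaluronan can increase uptake in CD44-rich liver cancer cells. A gain is plausible in your strongly staining line, but neither effect establishes what dog cells will do.

1. In each line, include untreated wells, unmodified liposomes at 2 µg/mL, and hyaluronan liposomes at 2, 6, 20 and 40 µg/mL.
2. Wash after four hours, subtract autofluorescence, and correct for each batch's brightness.
3. Divide the coated signal per dose by the unmodified value to obtain the ratio r. Use only the linear range, adding lower doses if necessary.
4. Estimate the matching dose as 2/r µg/mL, confirm it against the curve, and check viability and wash background.

Buy extra lipid only if r is below one. If the signal levels off short of your needs, label with unmodified liposomes.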